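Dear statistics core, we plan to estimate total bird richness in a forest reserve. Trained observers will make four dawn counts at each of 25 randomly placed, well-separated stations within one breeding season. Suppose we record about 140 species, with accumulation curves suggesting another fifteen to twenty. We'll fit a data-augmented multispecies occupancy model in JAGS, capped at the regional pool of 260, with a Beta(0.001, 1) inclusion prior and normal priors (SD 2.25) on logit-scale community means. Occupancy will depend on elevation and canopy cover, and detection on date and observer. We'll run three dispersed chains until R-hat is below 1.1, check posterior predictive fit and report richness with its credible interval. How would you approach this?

A useful starting point is whether the ceiling or the priors could dictate your estimate. With about 140 species recorded, a cap of 260 allows 120 undetected species, against the fifteen to twenty your curves suggest. Such curves often underestimate richness, but this is ample room, and the cap has a biological justification.

The Beta(0.001, 1) prior looks severe because its mass lies near zero. In this model, however, it approximates a prior proportional to one over richness, which favours 140 species over 160 by a factor of only roughly 1.14. That gently discourages the model from adding many nearly undetectable species. An SD of 2.25 on the logit means also spreads probability broadly without piling it up at zero and one. In JAGS, it corresponds to a precision of about 0.2.

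The field design supports the model. Four visits provide information to separate absence from non-detection, and date and observer cover two major sources of variation in detection. Birds moving in and out of count areas may turn occupancy into seasonal use, but that matters little for a species total. Random placement supports inference to the reserve, and spacing limits double counting. Species effectively unavailable to dawn counts, such as some nocturnal birds, remain poorly represented, which is an ordinary limit on the scope of this method.

Finally, the unseen species are inferred from the tails of the community distributions, so richness can mix slowly and have a long upper tail. About 140 observed species should inform those distributions reasonably well, while your dispersed chains and predictive checks should expose gross problems with convergence or fit.

I am fairly confident that none of these risks warrants a change. I would go ahead as planned and report richness with its credible interval.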